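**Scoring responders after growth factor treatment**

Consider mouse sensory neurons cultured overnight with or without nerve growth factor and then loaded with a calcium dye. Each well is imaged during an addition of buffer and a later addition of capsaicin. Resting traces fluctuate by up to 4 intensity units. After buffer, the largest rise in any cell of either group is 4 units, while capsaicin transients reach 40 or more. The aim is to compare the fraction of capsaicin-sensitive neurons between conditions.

Set each well's threshold at the mean plus three standard deviations of its buffer responses. Measure every response as the smoothed peak minus the baseline just before that addition, and score a neuron as positive when its capsaicin response exceeds the threshold. Then calculate a percentage for each well and compare conditions across independent cultures.

This conventional rule assumes that the buffer recording contains only noise. It fails when a pretreatment makes neurons so excitable that the movement of liquid activates some of them. Their transients enlarge the standard deviation, and the threshold climbs until it excludes true agonist responses. Such data need a fixed upper limit on the threshold and a separate tally of buffer responders.

In the present example, no cell in either condition rises further after buffer than it fluctuates at rest. The control therefore measures noise, as intended, and the thresholds will lie far below the capsaicin transients. An upper limit would change nothing, and the conventional calculation should be used as it stands.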